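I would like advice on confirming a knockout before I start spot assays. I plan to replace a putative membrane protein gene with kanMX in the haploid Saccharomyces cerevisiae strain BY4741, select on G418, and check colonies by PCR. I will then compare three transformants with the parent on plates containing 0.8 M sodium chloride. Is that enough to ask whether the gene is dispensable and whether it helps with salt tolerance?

Yes, that is a sound design. Deletion PCR falls short in heterozygous diploids, where all the recovered nulls can have lost heterozygosity along most of the target chromosome. Their survival and phenotype then cannot be credited to the deletion alone. Your strain is haploid, so it has no heterozygosity to lose, and that check is unnecessary.

1. Amplify kanMX with ends matching the sequences on either side of the coding region. Transform the parent, allow a few hours of recovery in rich medium, and plate on G418. Include cells given no DNA.
2. Streak several resistant transformants to single colonies, preferably taking them from separate transformations.
3. Test both junctions by PCR. For each, pair a primer inside the cassette with a genomic primer outside the homology used for targeting.
4. Run a further PCR within the coding region. The parent should give a product and the knockouts should not. Amplify an unrelated locus from the same preparations, so that poor DNA cannot pass for a deletion.
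5. Freeze three confirmed clones promptly, and start experiments from those stocks.
6. Grow the clones and parent under identical conditions, adjust them to equal density, and spot tenfold dilutions on plates with and without salt. Incubate at 30 °C, photograph after two and three days, and repeat with fresh cultures. Judge salt sensitivity relative to each strain's growth on the plain plate.
7. To tie a defect to the gene, restore it on a low-copy plasmid and compare with an empty vector.

Suppressors and aneuploidy still matter in haploids, so investigate a clone that grows unlike its siblings. Readily recovered, correctly deleted clones that behave alike support dispensability on your medium, and a salt defect rescued by the gene supports a role in tolerance.

Order the primers and proceed with PCR confirmation as you planned.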